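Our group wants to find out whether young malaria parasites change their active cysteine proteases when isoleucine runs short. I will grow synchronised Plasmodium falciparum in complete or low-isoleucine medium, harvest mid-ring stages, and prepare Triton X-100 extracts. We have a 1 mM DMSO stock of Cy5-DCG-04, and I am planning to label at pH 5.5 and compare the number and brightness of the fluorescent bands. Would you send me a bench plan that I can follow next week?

The most useful change to your plan is to give the probe an hour in dilute NaOH before it meets the extract. Standard Cy5-DCG-04 is an ethyl ester. Taken straight from DMSO, it labels a number of proteins in ring-stage Triton extracts, and only a few are active cysteine proteases. You could easily mistake a shift in some unrelated protein for a protease response to starvation. Base treatment makes the labelling visibly more specific.

1. Mix 1 µl of your 1 mM stock with 8 µl of water and 1 µl of 100 mM NaOH. This gives 100 µM probe in 10 mM NaOH and 10% DMSO. Leave it for 1 h.
2. Meanwhile, bring both extracts to the same protein concentration in pH 5.5 buffer.
3. Divide each extract in two. Preincubate one portion with 10 µM ALLN for 30 min, and the other with the same amount of solvent.
4. Add treated probe to every portion at 1 µM, which is 0.5 µl in a final 50 µl. Label for 1 h at room temperature.
5. For your first gel, also label a pair of complete-medium portions with untreated probe, with and without ALLN. These let you confirm that treatment preserves the inhibitor-sensitive bands while weakening the others.
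6. Stop with SDS sample buffer, heat, and run equal amounts of protein on a single SDS-PAGE gel. Scan for Cy5 without saturating the signal.
7. Mark the bands that ALLN removes. Some background can remain with treated probe, so disregard any band that survives the inhibitor, however bright it is.

The benefit probably comes from hydrolysis of the ester to the free acid, although the base might instead destroy a reactive impurity. The procedure is the same either way. Compare your two media using only the ALLN-sensitive bands from the treated-probe lanes.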